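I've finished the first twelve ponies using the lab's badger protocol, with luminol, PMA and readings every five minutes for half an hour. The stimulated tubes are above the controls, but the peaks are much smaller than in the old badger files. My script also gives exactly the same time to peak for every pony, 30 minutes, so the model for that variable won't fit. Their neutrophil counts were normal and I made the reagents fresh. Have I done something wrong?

Probably not, but half an hour is likely too short for ponies. With PMA, horse whole blood can take about 50 to 60 minutes to peak, against 10 to 15 for badgers. Your signal is probably still rising, so the script reports the last reading as the peak, which also makes the peaks look small. Plot the raw curves to check. If they turn over earlier, the script is at fault, perhaps taking the maximum time instead of the time of maximum signal.

The timing may differ with your ponies and PMA concentration, so run two or three fresh samples for 90 to 120 minutes, reading every two to five minutes. Choose a window of at least 90 minutes that comfortably includes the decline. Keep tubes at 37 °C between readings, since cooling slows and flattens the response. If there is still no clear peak, try PMA at a third of, three times and ten times your current concentration, ideally with a new stock. Zymosan is a useful fallback stimulus, but needs its own timing check.

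Don't use the badger values as a target, because species differ and light units depend on the instrument and its settings. Stimulated tubes above controls show that your assay is responding.

For these twelve ponies, you can still analyse the area under the curve to 30 minutes, minus the control and adjusted for neutrophil count, as a measure of the early response, though it cannot tell a slow response from a weak one. Drop peak height and time to peak unless you can resample them, and make the script flag any maximum that falls among the last readings.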